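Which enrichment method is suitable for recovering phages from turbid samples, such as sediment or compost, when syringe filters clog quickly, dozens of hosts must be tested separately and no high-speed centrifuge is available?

Use a crude-extract enrichment in 96-well deep-well plates, with one host per well, and leave any filtration until afterwards. By then the phages have multiplied and you need only a few microlitres of clean liquid.

Shake the sample in three to five volumes of SM buffer for an hour or two. Let it settle, strain through a coffee filter and, if possible, spin at 2,000 to 4,000 × g for 15 minutes. Combine 0.4 mL of extract, 0.4 mL of double-strength broth and 40 µL of growing host, with 1 to 5 mM calcium and magnesium. Shake overnight under a breathable seal at the host's usual temperature.

Pellet the cells and spin 150 µL through a 0.45 µm filter plate, then spot onto each host's lawn. Without a plate centrifuge, use a vacuum manifold, or treat aliquots with chloroform in polypropylene tubes, accepting the loss of lipid-containing and many filamentous phages. Confirm clearings by diluting to single plaques.

If native bacteria overwhelm your hosts, an alternative is to grow the hosts in a 0.2 µm filter plate standing in the slurry, underdrain removed. Phages can diffuse in while bacteria are held back, though rare phages may be missed. Seal this plate with adhesive PCR film rather than a lid or breathable seal, because its wells can lose liquid even while touching the slurry, and yields fall. Either way, spike one separate sample with a known phage to check recovery.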